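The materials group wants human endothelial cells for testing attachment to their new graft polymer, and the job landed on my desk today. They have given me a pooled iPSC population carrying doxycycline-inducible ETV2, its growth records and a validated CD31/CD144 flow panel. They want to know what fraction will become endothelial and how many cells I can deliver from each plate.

I am tempted to seed thinly and feed richly for a large harvest, but that risks a badly mixed culture. Base medium can move purity from around a third in LaSR, through roughly four-fifths in mTeSR, to over nine-tenths in bare DMEM/F12. Simply adding insulin costs purity, and Advanced DMEM/F12 already contains it.

So I will plate 100,000–300,000 cells/cm² on Matrigel in mTeSR with ROCK inhibitor. Next day, with the surface almost covered, I will start three days of ordinary DMEM/F12 containing only 1 µg/mL doxycycline. The population will shrink. I will rebuild it afterward on collagen IV, at about 30,000 cells/cm², in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2.

I cannot promise numbers yet. These expectations rest on limited work with high-copy clones, findings elsewhere are mixed, and my pool may convert less well. I will first try three densities, include an mTeSR control, and measure both day 3 double positives and yield per input cell.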